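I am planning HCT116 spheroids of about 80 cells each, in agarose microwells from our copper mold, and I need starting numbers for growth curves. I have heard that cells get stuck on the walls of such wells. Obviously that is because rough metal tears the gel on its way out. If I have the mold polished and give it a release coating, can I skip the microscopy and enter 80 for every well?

On reflection, I am treating a probable cause as a certain one. Demolding damage is the likely explanation, but shallow slopes or ledges could also hold cells, and a smoother finish might leave those untouched. More to the point, trapping can persist after a mold has been polished or coated. Neither treatment lets me skip looking.

The error could be substantial. Wells like mine can hold back roughly a tenth to a half of the cells, and most of those remain off the bottom three days on. A curve labeled 80 might really begin near 40. I can't just apply an average discount either, since that range says too little about my particular mold.

So, whatever finish I choose, I will first count the cells in test dispenses and then seed about five spare wells. About two hours later, and again the following day, I will move the focus from the rim down to the floor and tally everything outside the aggregate. My usual picture of the spheroid would miss those cells. The starting number is the delivered count minus that tally. I will record it beside the number seeded, along with when I counted. Until then, 80 goes in the notebook as cells seeded, an upper bound.

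If heavy losses are still there the next day, my first move will be to try shaping the agarose with air. HeLa cells all reach the bottom of air-formed, U-shaped wells within about five minutes, although that doesn't prove my tearing idea, since the gel also cools differently. I would copy the whole recipe unchanged and compare both well types side by side with HCT116.

I am booking the microscope for both days. If the walls are essentially empty, I will keep the mold and the delivered count, and if they aren't, I will subtract.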